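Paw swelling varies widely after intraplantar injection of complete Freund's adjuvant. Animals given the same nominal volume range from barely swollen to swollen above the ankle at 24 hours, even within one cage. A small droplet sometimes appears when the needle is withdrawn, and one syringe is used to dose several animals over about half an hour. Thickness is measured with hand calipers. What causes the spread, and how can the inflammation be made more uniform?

Most likely the mice are getting different doses, through both settling and leakage.

The mycobacteria settle out of the oil, so a syringe used for half an hour delivers a changing concentration. Vortex the stock thoroughly just before each draw and load one dose at a time. If you emulsify with saline, check that a drop holds together on water.

The droplet is lost dose, and a few microliters matter when the usual volume is 20. Under brief isoflurane, insert a 27 to 30 gauge needle bevel up at a shallow angle and advance 3 to 4 mm under the skin to the middle of the sole. Inject over five to ten seconds, wait another ten, then rotate as you withdraw. A 50 microliter glass syringe, free of bubbles, is much more accurate than a 1 mL disposable.

Calipers add noise by compressing the paw, though they can't explain swelling above the ankle, which suggests a large dose or one placed too deep or near the heel. Have one blinded person average three readings at a marked spot and subtract baseline.

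To separate the causes, plot swelling against injection order and record leaks. An order trend points to settling, while small paws after droplets point to leakage. Practicing with dyed oil on cadavers quickly shows whether placement is consistent.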